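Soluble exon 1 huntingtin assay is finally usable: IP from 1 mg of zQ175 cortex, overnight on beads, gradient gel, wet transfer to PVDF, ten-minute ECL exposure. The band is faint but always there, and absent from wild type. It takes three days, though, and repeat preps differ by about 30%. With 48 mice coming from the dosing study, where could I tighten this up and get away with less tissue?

Try nitrocellulose first, since PVDF can lose exon 1 huntingtin. This may not hold everywhere, so split one IP across both membranes. Also test straight lysate with 1B12, 11G2 or mEM48, which may let you skip the IP.

For 48 mice, I'd still move to a plate immunoassay, either HTRF or MSD. The 2B7 and MW8 pair is established for soluble exon 1 protein in zQ175, and a few milligrams of cortex should cover triplicates. It also removes the IP and transfer, your likeliest sources of scatter.

Titrate spare zQ175 lysate into wild type to find the linear range, and check that independent preps agree within about 15%. Randomize groups across plates, each with pooled reference lysate. Add 4C9 with MW8 for aggregates, since falling soluble signal can also mean more aggregation.

If you keep the IP, use magnetic beads with excess crosslinked antibody, a more sensitive substrate and digital imaging, then try 500 µg with a reference IP per batch. Either way, freeze single-use tissue portions and keep handling times identical.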